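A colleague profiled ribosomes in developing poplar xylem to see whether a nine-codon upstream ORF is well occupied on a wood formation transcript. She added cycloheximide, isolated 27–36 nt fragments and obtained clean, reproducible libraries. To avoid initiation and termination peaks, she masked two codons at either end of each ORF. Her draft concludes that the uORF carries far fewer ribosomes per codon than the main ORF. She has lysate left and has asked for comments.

All five codons left after masking lie just behind a start codon, and they were measured with long footprints alone. Early codons can be rich in 21–25 nt footprints from vacant-A-site ribosomes, which cycloheximide does not abolish and her gel excluded. Masking cannot repair this. Her ratio is probably low, although possibly not by much, and clean replicates would all share the loss.

She should return to the lysate and sequence about 20–38 nt. Genuine short footprints should be periodic and, at stop codons, match the long ones at the 5′ end while falling about 8–12 nt short at the 3′ end. She can then calculate, over the same positions:

Corrected ratio = long-only ratio × (main ORF long-read share ÷ uORF long-read share).

This leaves out disomes, which need gentle digestion and a separate 50–75 nt slice.

Both shares must come from her own xylem. Short reads are commonly sparse but occasionally near half, labs report differing patterns, and only one supports enrichment at stops and in leaders. Until she has checked, the draft should state the size window and the likely underestimate.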